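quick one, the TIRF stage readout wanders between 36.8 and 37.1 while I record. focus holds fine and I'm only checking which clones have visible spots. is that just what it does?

Yes, that's normal. Stage heaters cycle a little around their set point, and 36.8 to 37.1 °C is good control. A swing that small won't affect which clones show spots, and the main nuisance it could cause is focus drift, which you aren't seeing.

Carry on screening. Just keep the laser power, exposure, TIRF angle and display contrast the same across clones, so you don't pass over a good one because the settings changed.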